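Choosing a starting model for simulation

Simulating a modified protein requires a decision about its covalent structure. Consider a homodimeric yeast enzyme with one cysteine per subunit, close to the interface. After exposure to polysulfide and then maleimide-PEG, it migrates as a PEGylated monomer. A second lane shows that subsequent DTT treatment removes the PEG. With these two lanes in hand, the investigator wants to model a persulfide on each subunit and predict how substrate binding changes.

Both lanes contain protein that has met the labeling reagent. Labeling can break a sulfur bridge between subunits, so a wholly crosslinked enzyme could give this pattern, and the simulation would describe the wrong molecule. How often this happens is unknown.

Before modeling, run polysulfide-treated enzyme without label on non-reducing SDS-PAGE, unboiled, beside the labeled samples. Divide its dimer signal by the sum of dimer and monomer. If monomer dominates, a persulfide or longer chain is reasonable. If dimer dominates and vanishes on labeling, model linked subunits, treating the bridge structure as provisional.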